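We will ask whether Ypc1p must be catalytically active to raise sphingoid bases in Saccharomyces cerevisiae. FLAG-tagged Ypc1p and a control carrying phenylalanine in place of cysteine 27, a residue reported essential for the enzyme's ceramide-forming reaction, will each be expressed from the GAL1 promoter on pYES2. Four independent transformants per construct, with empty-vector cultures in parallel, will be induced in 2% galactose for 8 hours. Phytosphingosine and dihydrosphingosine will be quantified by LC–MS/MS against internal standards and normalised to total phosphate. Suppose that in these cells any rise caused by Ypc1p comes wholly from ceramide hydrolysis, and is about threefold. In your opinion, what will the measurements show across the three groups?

The bases you will measure start as ceramide in the ER, so the first question is whether the mutant can still release them. Cysteine 27 was reported essential for ceramide formation, whereas your rise comes from hydrolysis. If the substitution spared hydrolysis, your control would rise too. However, these are the same reaction running in opposite directions at one active site, and a catalyst cannot change the equilibrium. Different assay conditions can make the two losses look unequal, but a bulky substitution that abolishes synthesis should also cripple hydrolysis. If the response were proportional, the mutant would need about a quarter of normal activity to give even a 1.5-fold rise, which seems unlikely.

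Once released, the bases can be reacylated, phosphorylated and cleaved by Dpl1p, or exported, and dihydrosphingosine can be hydroxylated to phytosphingosine. These routes affect the balance between the two bases, but your threefold rise is already the net result of them. What remains in the cells is extracted alongside internal standards, which correct for subsequent losses. Phosphate normalisation should treat the groups alike, since shifting this small lipid pool barely affects total phosphate.

The remaining risk concerns interpretation. Phenylalanine could destabilise the protein, so a baseline result might reflect its absence as well as its inactivity. That would not alter the expected numbers, and an anti-FLAG blot of membranes from the same cultures will show whether the amounts are comparable.

I expect wild-type Ypc1p to give about three times the empty-vector level of sphingoid bases, with phytosphingosine probably contributing most of the absolute increase. The Cys27-to-Phe cultures should sit at or close to the empty-vector level, which includes the contribution of the endogenous ceramidases. With comparable expression, that pattern supports your conclusion that Ypc1p must be active to raise the bases.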